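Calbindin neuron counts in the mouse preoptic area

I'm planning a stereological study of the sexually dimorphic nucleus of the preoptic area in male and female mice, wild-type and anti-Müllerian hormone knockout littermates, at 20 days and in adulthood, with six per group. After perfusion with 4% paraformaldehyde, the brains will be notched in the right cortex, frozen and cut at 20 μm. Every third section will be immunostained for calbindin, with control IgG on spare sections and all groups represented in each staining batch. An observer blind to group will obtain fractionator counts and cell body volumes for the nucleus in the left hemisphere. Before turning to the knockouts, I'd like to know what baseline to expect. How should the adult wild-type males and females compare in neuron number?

The calbindin-positive cluster in the mouse preoptic area is masculinised by perinatal testosterone, acting largely after conversion to oestradiol, and the difference persists in adults. Counting only the left side would mislead if there were a large asymmetry that differed between the sexes. However, the dimorphism is present on both sides, any asymmetry should be small beside it, and the notch ensures that you compare the same side in every animal. Your counts will simply be per-hemisphere values. With blind counting and balanced staining batches, six per group should resolve the difference. Expect adult wild-type males to have clearly more calbindin-positive neurons than females, roughly twice as many.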